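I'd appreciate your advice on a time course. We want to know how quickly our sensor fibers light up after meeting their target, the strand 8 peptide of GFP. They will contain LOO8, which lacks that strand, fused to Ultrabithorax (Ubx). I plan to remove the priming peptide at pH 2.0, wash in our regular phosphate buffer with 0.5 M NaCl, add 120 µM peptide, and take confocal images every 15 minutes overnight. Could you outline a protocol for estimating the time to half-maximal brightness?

Each point on your curve will combine fluorescence left over from stripping with fluorescence from sensors that have taken up new peptide. The second contribution depends on how you prepare the fibers. With 0.5 M NaCl in the strip and washes, it stays insignificant even overnight, and you could mistake the flat trace for very slow binding. The emptied pocket may be held against positively charged Ubx, although that mechanism is unproven.

First, draw fibers from 10% LOO8-Ubx and 90% plain Ubx, and choose ones 10–20 µm wide. Dilution reduces leftover fluorescence at some cost in signal, but it won't rescue the response alone. Thicker fibers keep more background, and very thin ones break.

Next comes the decisive change, which is to use 1.0–1.25 M NaCl for both stripping and washing. Strip for 10 minutes in 0.1 M glycine-HCl at pH 2.0, and follow with three 10-minute phosphate washes at pH 8.0. We can't yet say which stage depends on the salt, so supply it in both. Don't add more for good measure, because 1.5 M produces a high background that you cannot separate from signal.

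Move the fibers into phosphate with 0.5 M NaCl at 25°C and take baseline images. Add peptide to 120 µM and call that time zero. Give a matched set buffer alone, and image both sets on the same schedule with low, fixed laser power. The no-peptide trace will reveal drift and any brightening unrelated to your target.

Subtract each fiber's baseline, then subtract the mean control change at each time. Expect signal-to-noise of roughly 3 after the overnight incubation. Use new fibers for every run, since the recipe is only known to support one cycle.

If the corrected trace rises clearly and levels off, report the time at which it reaches half that plateau. If it is still climbing in the morning, keep recording before you assign a half-time.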